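A nickel column is meant to catch one protein by its histidine tag. Yet tagged proteins fused to positively charged peptides can run straight through, possibly because the tag is tucked away, and an overnight soak in mild detergent improves the catch. Any method that grips one handle misses molecules whose handle is unavailable.

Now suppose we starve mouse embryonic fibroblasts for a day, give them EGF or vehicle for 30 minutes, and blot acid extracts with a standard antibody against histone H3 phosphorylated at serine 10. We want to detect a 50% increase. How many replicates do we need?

Before calculating, notice that we too have only one handle. Obstructed molecules will go uncounted in every replicate, so repetition cannot recover them. Our handle is phosphoserine 10, and for many antibodies, dimethylation of lysine 9 obstructs it. In human lung fibroblasts, the detectable EGF response can fall entirely on those methylated tails. If mouse cells are similar, we could measure a false zero very precisely. That is only a suspicion, and laboratories disagree, so check.

Detergent won't remove a covalent methyl group, so we need another probe. Get an antibody against the combined mark, H3K9me2S10ph. Spot unmodified, K9me2, S10ph and doubly modified peptides, and require that it bind only the last. Run a pilot with this antibody and the conventional one on parallel blots, normalizing each to total H3. Then calculate your replicate number from the variability of whichever mark responds.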